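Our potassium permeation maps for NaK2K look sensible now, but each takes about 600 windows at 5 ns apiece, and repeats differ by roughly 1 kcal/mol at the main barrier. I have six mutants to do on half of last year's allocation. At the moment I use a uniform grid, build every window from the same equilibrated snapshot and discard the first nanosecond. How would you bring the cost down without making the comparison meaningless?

I'd stop sampling the whole grid and concentrate on the permeation pathways. Use your existing map to keep windows within about 8 to 10 kcal/mol of the minimum, including every relevant saddle and a margin around it. Then let each mutant grow new windows wherever its boundary remains low in free energy, as in self-learning adaptive umbrella sampling, so that you can catch a changed route. Aim for 150 to 200 windows.

Change the initialization too. A single snapshot gives every window the same water arrangement and carbonyl orientations, and slow relaxation of these is my best bet for your scatter. Equilibrate each mutant for 50 to 100 ns, seed windows from relaxed neighbors, and build repeats from independent snapshots in opposite directions. Check the discard by reanalyzing existing data with 1, 2 and 3 ns removed. Drift calls for longer equilibration, whereas stable but different answers suggest trapped states. In that case, also check the filter residues' side-chain torsions for rare flips in your existing windows, since a side chain pointing away from the pore may still shift the backbone that coordinates the ions. Exchange between neighboring windows often helps at little extra cost.

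Three repeats of 150 windows at 4 ns cost 1.8 µs per construct, against 3 µs for one current map. Six mutants plus the parent come to 12.6 µs before equilibration, and I'd reserve another 20% for extending barrier windows. Run the parent first to confirm that the reduced protocol reproduces the full map. Reanalyzing just the retained windows from your old runs is a free preliminary check.

If that exceeds your allocation, start with two repeats each and add more only for the interesting comparisons. A one-dimensional path coordinate is cheaper still, provided the mutants share a mechanism.

Keep the force field, coordinates, reference state and convergence criterion identical throughout, and take errors from independent repeats. With a standard deviation near 1 kcal/mol, three repeats give a standard error of about 0.8 on a difference, so effects below roughly 2 kcal/mol will remain unresolved unless the scatter falls.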